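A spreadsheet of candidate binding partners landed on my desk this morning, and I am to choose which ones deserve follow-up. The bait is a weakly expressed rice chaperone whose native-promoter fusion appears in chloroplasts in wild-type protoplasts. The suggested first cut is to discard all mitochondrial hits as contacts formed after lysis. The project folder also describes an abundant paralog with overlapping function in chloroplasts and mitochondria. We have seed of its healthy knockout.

The abundant paralog occupies the very compartment I am about to filter out. While it is present, a mitochondrial pool of my bait could escape even sensitive imaging, so this cut might discard real partners.

I will hold those hits until I have verified the knockout and transfected the native-promoter fusion into mutant and wild-type protoplasts side by side. A strong-promoter fusion in wild type will be my second test. The tagged paralog will serve as a positive control, and cells of each genotype given only mitochondrial dye will define background. After about a day, I will score overlap in single sections at matched settings, exposing for mitochondria.

If both tests show mitochondrial signal, the hits stay eligible, though binding still needs its own test. Signal with the strong promoter alone earns them lower priority because it could be mistargeting. The precedent is just one Arabidopsis pair, and a mutant cannot tell me the wild-type amount, so I will also look for the bait in wild-type mitochondrial proteomics.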